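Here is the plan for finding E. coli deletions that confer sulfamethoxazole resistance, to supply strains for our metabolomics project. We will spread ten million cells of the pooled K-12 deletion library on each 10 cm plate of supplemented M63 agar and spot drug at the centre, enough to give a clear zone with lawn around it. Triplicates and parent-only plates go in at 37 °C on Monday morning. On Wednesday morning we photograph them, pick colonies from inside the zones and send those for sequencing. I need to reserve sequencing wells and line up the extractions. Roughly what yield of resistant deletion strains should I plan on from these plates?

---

Ten million cells spread over roughly four thousand deletions gives about 2,500 cells per strain on each plate. Even a zone covering a tenth of the agar should contain hundreds of each, so representation is not limiting. Defined M63 avoids much of the sulfonamide antagonism of rich media, and a clear zone would show that the supplements have not abolished activity. The parent plates will indicate the spontaneous background.

What happens to a resistant cell inside that zone? Sulfamethoxazole blocks new folate synthesis, so all cells can initially divide on the folate they carry, and then they stall as it is diluted. A deletion is unlikely to provide a drug-insensitive enzyme. More plausibly it shifts precursor supply, folate demand or drug accumulation slightly, allowing slow growth while the cell remains short of folate.

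To be picked, that cell must produce a visible colony of perhaps a million cells or more, which takes about twenty doublings. Between Monday and Wednesday morning, that requires an average doubling time under about two and a half hours. Uninhibited cells manage this on M63, but a partly rescued mutant could easily take twice as long. Those at the margin would grow faster but merge with the lawn. Wednesday's picking would therefore miss much of what I want, while favouring edge colonies and any strong spontaneous mutants that happen to carry an irrelevant deletion.

I would plan on approximately zero confirmed resistant deletion strains from the Wednesday harvest, with a few as a welcome surprise. I am fairly confident that the yield will be low, though less sure how much waiting will recover. Keep the plates incubating, protected from drying, for about a week, and reserve wells only once colonies appear in excess of those on the parent plates. Schedule extractions after the candidates have been retested against the parent, expecting a handful of distinct deletions at best.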